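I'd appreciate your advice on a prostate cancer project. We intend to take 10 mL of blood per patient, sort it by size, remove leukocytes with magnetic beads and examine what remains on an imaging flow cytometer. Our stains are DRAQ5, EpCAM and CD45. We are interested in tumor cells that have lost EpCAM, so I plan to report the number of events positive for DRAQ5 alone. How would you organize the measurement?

Your DRAQ5-only gate needs subdividing, because the dye stains a nucleus whether or not a cell surrounds it. In healthy and melanoma blood after size sorting and leukocyte depletion, bare nuclei are the largest nucleated background, at roughly half. For prostate cancer, treat them as a candidate without borrowing that fraction.

1. Put healthy blood through your usual procedure and view about 100 marker-negative events in brightfield and DNA images.
2. If your system behaves similarly, many will lack cytoplasm. In that case, confirm that concanavalin A selects them.
3. Concentrate patient products 50-fold to about 100 µL, add concanavalin A, CD16, glycophorin A and CD41 to your stains, and image without further preparation.
4. Divide DRAQ5-positive, EpCAM-negative events into bare nuclei (concanavalin A), leukocytes (CD45/CD16), erythroblasts (glycophorin A) and megakaryocytes (continuous CD41 with matching morphology). Each class must lack the other three stains.

Give bare nuclei their own column for each patient, and search for EpCAM loss only among the unassigned events that have cytoplasm.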